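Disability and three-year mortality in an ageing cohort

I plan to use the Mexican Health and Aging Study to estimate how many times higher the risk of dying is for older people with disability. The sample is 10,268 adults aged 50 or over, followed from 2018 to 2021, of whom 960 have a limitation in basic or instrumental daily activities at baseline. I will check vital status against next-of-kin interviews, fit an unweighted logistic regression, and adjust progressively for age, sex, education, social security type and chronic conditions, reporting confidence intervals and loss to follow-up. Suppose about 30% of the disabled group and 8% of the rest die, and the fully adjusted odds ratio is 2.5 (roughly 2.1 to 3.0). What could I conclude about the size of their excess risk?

Logistic regression gives a ratio of odds, which approximates a ratio of risks only when the outcome is uncommon. With 30% of the disabled group dying, the gap matters. Your crude risk ratio is 30/8, or 3.75, while the same figures give an odds ratio of about 4.9.

The adjusted estimate has the same problem. A 30% risk corresponds to odds of 0.43. Dividing by 2.5 gives 0.17, or a risk of about 15% for otherwise similar people without disability. That implies a risk ratio near 2, so saying "2.5 times as likely to die" would turn an excess of roughly 100% into one of 150%.

This conversion is approximate because risk varies with age and illness. To get a proper estimate and interval, standardise the predicted risks from your logistic model, or fit a Poisson regression with robust standard errors.

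You could conclude that, in this sample, disability is associated with 2.5 times the adjusted odds of death, but only about twice the three-year risk.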